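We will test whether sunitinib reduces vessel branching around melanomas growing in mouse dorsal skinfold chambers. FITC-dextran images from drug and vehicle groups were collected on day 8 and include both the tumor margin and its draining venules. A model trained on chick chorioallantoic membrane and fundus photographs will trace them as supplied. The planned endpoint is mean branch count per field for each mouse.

Before comparing groups, we will examine the widest venules. The model can draw one as a network and mark forks repeatedly, inflating counts up to about tenfold despite correct lengths and plausible overlays. Narrowing could then mimic lost branches.

Because evidence is sparse, we will measure this ourselves. One rater will mark junctions unaided, then check enlarged overlays for one centerline per venule and one marker per fork. We will calculate automated/manual for identical regions in each group. Common or group-dependent false junctions will trigger manual counting throughout.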